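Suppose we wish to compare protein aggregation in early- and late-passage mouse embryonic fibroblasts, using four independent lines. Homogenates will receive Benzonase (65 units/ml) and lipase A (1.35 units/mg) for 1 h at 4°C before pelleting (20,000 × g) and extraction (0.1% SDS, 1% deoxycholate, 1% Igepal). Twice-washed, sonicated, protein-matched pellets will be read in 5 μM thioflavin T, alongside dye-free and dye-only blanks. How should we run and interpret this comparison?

Thioflavin T brightens when its rotation is restricted, typically on cross-β structure, so I first ask what else could hold it. DNA and RNA can, and lipids might, and dye-free blanks would miss both. Could enough survive to mimic a passage effect? Cold slows Benzonase, but even at a tenth of its rated activity, this dose could digest roughly hundreds of micrograms per millilitre in an hour, given magnesium. Lipase may also be sluggish, but three detergents and two washes should remove most lipid and nucleic acid fragments. I therefore think substantial interference is unlikely.

Older cells may contain fluorescent lipofuscin, but the dye-free blanks account for that. If there were no additional amyloid-like material, I would expect similar, modest corrected signals at both passages.

I would run it as planned, with 1–2 mM magnesium during digestion, reading at about 440 nm excitation and 485 nm emission. I would subtract both blanks, counting buffer background only once, and compare passages within each line. Higher late-passage fluorescence would indicate more amyloid-like structure per unit of insoluble protein. Because protein matching removes differences in pellet yield, I would also record the insoluble share of total protein to assess overall burden.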